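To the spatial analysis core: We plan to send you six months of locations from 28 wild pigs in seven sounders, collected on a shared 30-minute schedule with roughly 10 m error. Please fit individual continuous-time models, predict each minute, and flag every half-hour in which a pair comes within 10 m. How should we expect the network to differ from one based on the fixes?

Your request combines individually fitted trajectories with a distance limit no wider than the location error. Fitting relocates the observed points too, and when each trajectory is adjusted without its partner, existing close approaches can disappear while new ones emerge.

Expect new links between pigs that seldom meet. Within sounders, though, some rates may drop, probably through this uncoordinated adjustment, so a network with more links could also have weaker ones. We cannot forecast the size of the drop, and it would be easy to misread as weak cohesion.

Flagging any close minute does not guarantee that observed contacts survive, and the losses can exceed the gains. Please send sounder membership with the data. We will compare raw and predicted daily rates for each pair on the half-hour scale, summarise changes within and between sounders, and inspect predicted separations at observed contacts. Plan to report both rates wherever sounder-mates lose contacts.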